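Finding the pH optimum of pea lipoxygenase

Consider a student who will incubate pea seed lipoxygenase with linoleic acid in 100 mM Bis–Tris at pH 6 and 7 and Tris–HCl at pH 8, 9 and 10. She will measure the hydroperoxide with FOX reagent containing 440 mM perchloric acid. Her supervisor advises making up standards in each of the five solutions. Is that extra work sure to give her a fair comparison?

With a single curve, differences in color yield pass for differences in activity and can move the optimum. Excess acid does not prevent this. Cumene hydroperoxide gives about twice the signal in Tris at pH 10 as at pH 8, while the rise within Bis–Tris is only about a fifth.

Yes, standards that share the samples' buffer batch, pH and hydroperoxide account for the buffer's effect, because standards and samples experience it equally. That answer follows from how calibration works, rather than from a trial of the remedy on this enzyme.

She should first measure the effect for her own product. She dilutes linoleic acid hydroperoxide freshly to one concentration in all five solutions, in triplicate, well above background and within the linear range. She assays these with one reagent batch and subtracts each solution's blank. Solutions that match her calibration buffer within acceptable error can share its curve. For each of the others, she prepares standards in the reaction buffer at working strength, fits the linear region, and converts the corresponding reactions with that line before choosing the optimum.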